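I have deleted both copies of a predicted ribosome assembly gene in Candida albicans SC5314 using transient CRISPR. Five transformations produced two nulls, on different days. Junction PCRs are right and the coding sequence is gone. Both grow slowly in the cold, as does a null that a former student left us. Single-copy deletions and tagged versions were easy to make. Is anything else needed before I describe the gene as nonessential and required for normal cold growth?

Yes, you need to know whether these strains still match their parents elsewhere in the genome. SC5314 is heterozygous, and editing can make most of a chromosome homozygous. When a deletion is lethal except in cells with such loss of heterozygosity (LOH), every null you pick will carry it, pass PCR, and perhaps grow alike. How often this happens across genes is unknown, so check yours directly.

First, write down every transformation and its yield. Few nulls should raise suspicion, but plentiful ones can have LOH too.

Second, and above all, obtain genome sequences for all three nulls, their immediate parents, and several single-copy and tagged strains made with the same protocol. The inherited strain needs the same scrutiny as yours.

Third, for each position heterozygous in the parent, divide alternate reads by total reads and display the values chromosome by chromosome. Blocks that leave 0.5 for 0 or 1 have lost heterozygosity. Examine the deletion's flanks site by site to catch blocks below a kilobase.

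Fourth, estimate copies as twice the depth of each 500-base window divided by median nuclear depth. This distinguishes chromosome loss or gain from copy-neutral LOH, which looks normal by depth alone.

Fifth, compare block boundaries and surviving haplotypes. If controls show LOH just as often, suspect the transformation procedure. If only nulls do, particularly with the same haplotype around the gene, suspect selection, allowing for coincidence among so few strains.

With heterozygosity intact and no other worrying changes, you may write "dispensable under the conditions tested." With large LOH in all three, write "viable in an altered background," and leave the cold phenotype unassigned.

You could then test essentiality by repressing a covering copy in a confirmed heterozygous background and sequencing any survivors. For cold growth, use sequenced single-copy deletions, or pair each null with its own add-back. Even full rescue would not show that the parent can survive the deletion.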